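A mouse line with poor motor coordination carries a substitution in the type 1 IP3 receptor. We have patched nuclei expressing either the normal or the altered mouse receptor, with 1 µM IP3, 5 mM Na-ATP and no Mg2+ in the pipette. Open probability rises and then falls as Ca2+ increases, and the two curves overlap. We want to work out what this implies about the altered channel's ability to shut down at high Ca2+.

Each curve depends on free ATP as well as Ca2+. Approximate ATP's fractional effect as f = [ATP]/([ATP] + EC50). Borrowing the human EC50, about 150 µM, gives f ≈ 0.97 at 5 mM. Overlap therefore establishes similarity only near saturation, where defective inhibition can be completely hidden, even if you change IP3.

At 100 µM, f ≈ 0.4. Compare genotypes there, remeasuring free Ca2+ and sampling 10, 30, 100 and 300 µM. Keep 5 mM ATP as a second condition. Evidence for masking covers one human site, so check the mouse EC50.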